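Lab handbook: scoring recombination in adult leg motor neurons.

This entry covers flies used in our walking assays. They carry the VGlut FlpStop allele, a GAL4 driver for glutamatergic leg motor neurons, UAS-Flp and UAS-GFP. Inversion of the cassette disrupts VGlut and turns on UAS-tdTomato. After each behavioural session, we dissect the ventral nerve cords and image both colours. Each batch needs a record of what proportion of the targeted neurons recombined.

Use a direct count of red cells for this genotype. Reporters inserted in endogenous genes can give misleading zeros when the target cell does not use the host gene, as may happen with VGlut in cholinergic neurons. These motor neurons are glutamatergic and express VGlut, so that concern does not apply, and routine batches need no additional crosses to a broad driver.

1. Process a few siblings lacking Flp with each batch. They show the background in the red channel and reveal any signal that does not depend on recombination.
2. Image all cords at the same settings, covering the full depth of the motor neuron clusters. Missing the deeper cells would make the sample depend on how the cord was mounted.
3. Mark the cell bodies using GFP before viewing tdTomato. The denominator must include every targeted cell, whether or not it has recombined.
4. Score each marked cell against a threshold set from the siblings. Use cell bodies, because overlapping processes cannot be assigned reliably to single neurons.
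5. Calculate double-positive cells divided by GFP-positive cells for each cord. Keep this value with the fly's walking data, since animals differ in how many neurons are affected.
6. Report the mean and spread across cords, together with age and rearing temperature. The animal is the replicate, and both conditions can influence how much recombination has occurred.
7. Enter the result as a minimum estimate of inversion. Newly inverted cells take time to become visibly red, and roughly 70 to 95 percent labelling is ordinary for a working combination.
8. If a batch falls well below our usual range, check the genotypes, Flp stock and imaging. With this allele in these neurons, a sudden loss of signal should be treated as a technical fault.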